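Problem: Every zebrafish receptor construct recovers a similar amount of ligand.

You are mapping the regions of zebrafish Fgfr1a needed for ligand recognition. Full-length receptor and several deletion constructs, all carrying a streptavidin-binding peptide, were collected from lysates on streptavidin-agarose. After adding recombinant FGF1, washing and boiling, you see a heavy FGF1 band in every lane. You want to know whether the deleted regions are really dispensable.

Repeat the experiment with FGF2 in place of FGF1, and include a tube containing only resin and ligand. FGF1 can stick strongly to streptavidin-agarose, and boiling releases that material along with whatever the receptor held. Even an inactive construct can then give a convincing band. FGF2 is the more basic protein, but charge is a poor predictor of this background.

Give each tube the same resin volume and 5 µg FGF2, and incubate for an hour at 4°C. Wash with lysis buffer containing 0.3% Nonidet P-40, follow with PBS, and elute in Laemmli buffer. Blot for both ligand and receptor.

The resin-only lane should be far weaker than the full-length lane. If so, subtract its signal from each ligand band and divide by the corresponding receptor signal. Otherwise, adjust the resin volume and wash number first, since subtraction is unreliable when background dominates.

Evidence for FGF1 sticking is sparse and concerns Thermo resin, so check yours with FGF1 alone. You will also need to confirm that these conditions suit the fish receptor.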